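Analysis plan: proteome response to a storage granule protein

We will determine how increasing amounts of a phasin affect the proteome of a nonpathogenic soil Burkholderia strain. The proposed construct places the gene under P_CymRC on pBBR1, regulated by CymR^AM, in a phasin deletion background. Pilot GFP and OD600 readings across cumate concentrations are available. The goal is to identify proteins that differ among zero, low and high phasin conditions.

The zero and low conditions depend on the repressor, so it will be corrected before sampling. On pBBR1, the evolved residues Gly110 and Val171 increase leak and shorten the adjustable range. Phasin in the reference samples could mask responses, while the low dose could approach saturation.

We will revert these positions to serine and alanine, leaving the engineered promoter and codon optimization intact. Because evidence for this design covers only one backbone in two species, we will compare it with the evolved and canonical circuits in our strain.

Doses will come from a fresh titration running from solvent alone to a plateau, scored as (fluorescence − blank fluorescence)/(OD600 − blank OD600). We will check whether the strain degrades cumate. The off state will be assessed by immunoblot and by an enzyme reporter against an enzyme-free control.

Proteomics will include an empty circuit and a circuit-free backbone, each with and without cumate, since CymR itself can shift the Burkholderia proteome and cumate largely reverses this. Phasin effects will be estimated against the empty circuit at matching doses.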